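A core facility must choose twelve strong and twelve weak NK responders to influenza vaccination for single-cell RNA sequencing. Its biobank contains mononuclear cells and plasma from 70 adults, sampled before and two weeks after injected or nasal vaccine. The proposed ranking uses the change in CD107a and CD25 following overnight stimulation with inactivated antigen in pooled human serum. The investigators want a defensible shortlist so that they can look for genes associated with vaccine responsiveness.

A useful ranking must reflect something vaccination changes. Approximately,

Observed signal = background + IgG-driven activation + other cellular activation + error.

Antigen-free controls remove background. The pool's anti-influenza IgG supports CD107a and CD25 at both visits, so subtracting visits cancels much of their signal and risks ranking people on error. CD25 depends on IgG and type I interferon, with no detectable need for IL-2. IFN-γ depends on IL-2 and persists without IgG, making it the better cellular score. Antibody effects need a separate score in which plasma varies.

1. Divide one serum lot. Pass half through protein G Sepharose, sterile-filter it, and confirm roughly 95–98% loss of influenza IgG by ELISA.
2. Thaw each person's visits together and rest them for 4–6 hours without cytokines.
3. Plate 200,000 cells per well in 10% intact or depleted serum, with and without antigen. Include anti-CD107a from the outset, add monensin and brefeldin A at hour 15, and harvest at hour 18.
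4. If pilot signals are weak, supplement with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, including cytokine-only controls.
5. Subtract matched controls. Intact minus depleted estimates the IgG term. Within one medium, **cellular score = week-two IFN-γ − baseline IFN-γ**.
6. Stratify by cytomegalovirus status and CD57 expression, or the weak group may simply collect seropositive people. Include 5 ng/ml IL-12 plus 50 ng/ml IL-18 as a separate condition, where their enhancement tends to appear.
7. Culture baseline cells for six hours with split antigen and each of the donor's plasmas, again subtracting controls. **Antibody score = CD107a with week-two plasma − CD107a with baseline plasma**. Keep vaccine types apart, because gains are expected only after injection.
8. Select sequencing donors by cellular score within cytomegalovirus strata, recording antibody scores alongside.

The evidence is limited and varies among laboratories, including whether antibody scores are positive. Before committing samples, check that sign, confirm that depletion reduces CD107a and CD25 while preserving IFN-γ, and verify that anti-IL-2 lowers IFN-γ relative to an isotype control.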